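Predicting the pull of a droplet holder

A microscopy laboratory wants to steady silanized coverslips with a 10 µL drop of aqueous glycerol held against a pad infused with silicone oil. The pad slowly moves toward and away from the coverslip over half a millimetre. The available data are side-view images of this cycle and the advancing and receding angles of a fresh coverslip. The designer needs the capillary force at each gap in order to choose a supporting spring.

The force calculation needs the coverslip's angles after oil exposure. Oil travels along the bridge and can form a pinning ridge on the glass instead of lubricating it. Expect roughly twice the dry angle range, with no advancing or receding plateaus. The pad end does nearly all the sliding, while the glass end changes its angle. Measure the glass contact radius R, angle θ and signed curvature radii R₁ and R₂ at each gap, in both directions. Then calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using the oil-cloaked tension γ.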